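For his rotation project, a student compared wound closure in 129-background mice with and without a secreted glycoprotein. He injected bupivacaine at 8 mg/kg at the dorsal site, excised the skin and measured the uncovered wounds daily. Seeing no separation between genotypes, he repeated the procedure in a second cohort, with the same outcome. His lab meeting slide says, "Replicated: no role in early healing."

Both cohorts share a treatment that could have hidden the answer. Local bupivacaine can set early repair back by days, costing wild types more than knockouts, until their curves meet. An ordinary closing date offers no reassurance, and repeating the protocol repeats any bias. The slide can claim only that no difference was detected under bupivacaine, which may conceal a role.

The informative repeat includes mice without the drug. Masking has little direct evidence behind it, and other groups' experience is mixed, so he should keep bupivacaine arms as a check. After agreeing replacement pain relief for all animals with veterinary staff, he should allocate both genotypes at random to drug or saline and operate concurrently.

Each mouse's score is the area under its curve of wound size relative to day 0, restricted to days 0–5. He should subtract the genotype difference with drug from that with saline and report the confidence interval. Masking would appear as slower wild types and converging genotypes under bupivacaine. If saline reveals a deficit, he can confirm it by applying the glycoprotein and vehicle to paired knockout wounds.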